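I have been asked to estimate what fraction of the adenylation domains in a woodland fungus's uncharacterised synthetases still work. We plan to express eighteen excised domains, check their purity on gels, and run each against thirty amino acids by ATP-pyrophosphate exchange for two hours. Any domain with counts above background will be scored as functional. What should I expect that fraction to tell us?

My count depends on each enzyme doing two things, only one of which interests me. Whenever detection needs a second process, real positives that lack it are entered as zeros. Plant virus surveys have this trouble when they sequence the small RNAs that a host's defences cut from a virus. Heavily infected pools can look clean, possibly because that defence is weak.

For us the second process is reversal of adenylation, which is how label gets into ATP. A working domain can give no exchange, probably because its reaction hardly runs backwards. I should therefore expect a minimum estimate, and could wrongly describe healthy domains as relics. The evidence is too thin to say how many.

Before reporting a fraction, I'll put every silent domain through the full panel again by hydroxylamine trapping, which needs only forward activation. That means 10 µM enzyme and 150 mM hydroxylamine with substrate, ATP and magnesium for 16 hours at 30 °C, then reading the iron complex at 540 nm against no-enzyme and no-amino-acid controls. I'll confirm new positives by the intact mass of carrier-bearing constructs, keeping amino acid and ATP near two equivalents, since excess can load several residues and conceal the single-residue shift.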